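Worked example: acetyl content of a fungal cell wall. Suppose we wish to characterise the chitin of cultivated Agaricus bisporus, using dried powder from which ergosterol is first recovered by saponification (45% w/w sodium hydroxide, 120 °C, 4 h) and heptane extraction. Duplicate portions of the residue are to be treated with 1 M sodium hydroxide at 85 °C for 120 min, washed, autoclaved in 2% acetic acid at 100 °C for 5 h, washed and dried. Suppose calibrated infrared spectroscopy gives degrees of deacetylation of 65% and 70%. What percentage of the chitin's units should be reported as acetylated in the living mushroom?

No percentage for the living mushroom can be reported from these measurements. The mean degree of deacetylation is 67.5%, so 32.5% of the units are acetylated, but that figure describes only the processed material.

The reason lies in the ergosterol step. Chitin's acetyl groups are held by amide bonds, which hot, concentrated alkali hydrolyses. Treatment with 40 to 50% sodium hydroxide at 100 to 120 °C for a few hours is the standard way to turn chitin into chitosan, and the saponification used here falls squarely within those conditions. Much of the acetyl content was therefore removed before the chitin isolation began. Native mushroom chitin is mostly acetylated, and this step alone could account for most of the deacetylation observed.

The later treatments are much gentler. The 1 M sodium hydroxide is only about 4% by weight and removes protein with little deacetylation. The acetic acid does not put acetyl groups back under these conditions, although it dissolves the more deacetylated chains, so the solid analysed is also a selected fraction. Agreement between the duplicates shows only that the processing is repeatable, and we cannot calculate backwards because the amount of acetyl lost is unknown.

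Would any prior sterol extraction cause the same trouble, for example one using pressurised carbon dioxide and ethanol? That would require it to cleave amides, or to open the wall enough for dilute alkali to do so extensively, and neither is likely at ordinary extraction temperatures. The damage here comes from the strong alkali.

To estimate the native value, start with a separate portion of freeze-dried powder, omit saponification, isolate the wall under mild conditions and measure acetylation by a method that allows for the associated glucan. The present result should be reported as “32.5% acetylated (duplicates 30% and 35%) after saponification and extraction”.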